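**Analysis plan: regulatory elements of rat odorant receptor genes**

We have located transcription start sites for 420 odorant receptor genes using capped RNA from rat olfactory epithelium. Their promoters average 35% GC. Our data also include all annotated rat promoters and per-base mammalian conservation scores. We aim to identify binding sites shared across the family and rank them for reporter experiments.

These promoters are unusually AT-rich, so a background matching their composition could make genuine homeodomain sites look like chance. We will therefore run identical searches under local and genome-wide promoter backgrounds and carry forward every motif that either finds.

Because the genome-wide model may admit compositional artifacts, each candidate will then face three separate tests: enrichment over 10,000 dinucleotide-preserving shuffles, excess near the start site over an equal adjacent upstream window, and conservation above other promoter bases. Candidates passing all three, corrected for motif number, will rank highest.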